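Cells can look well supplied while lacking something that their work requires.

Fibroblasts given labelled galactose to trace lipid synthesis reportedly incorporate much less when glucose is lowered. Sugar is still available, but they probably need the glucose for energy and building blocks, so a change meant to help the measurement weakens it.

Mats of oomycetes, which are filamentous microbes, keep gaining mass in still broth after consuming nearly all its free amino acids. Anyone judging by growth or leftover sugar harvests depleted cultures in the belief that they are well fed.

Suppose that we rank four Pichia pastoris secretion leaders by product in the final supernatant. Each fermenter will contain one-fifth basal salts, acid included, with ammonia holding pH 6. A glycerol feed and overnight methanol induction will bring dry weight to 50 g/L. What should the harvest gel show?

Dilution, like lowering glucose, has an unintended cost: less acid draws in less ammonia, leaving about 70 mM ammonium instead of 350. Rising biomass, as with the mats, won't reveal depletion. Pichia's particular hazard is sudden, complete proteolysis, possibly triggered by nitrogen starvation, so even the best leader could give a blank lane. Daily monitoring may be too slow to rescue it.

1. Put about 5 g/L ammonium chloride in every vessel before pH adjustment, despite the ammonia supply.
2. Measure ammonium and save supernatant every few hours from the glycerol feed onward.
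3. Rank leaders by intact product on reducing gels.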